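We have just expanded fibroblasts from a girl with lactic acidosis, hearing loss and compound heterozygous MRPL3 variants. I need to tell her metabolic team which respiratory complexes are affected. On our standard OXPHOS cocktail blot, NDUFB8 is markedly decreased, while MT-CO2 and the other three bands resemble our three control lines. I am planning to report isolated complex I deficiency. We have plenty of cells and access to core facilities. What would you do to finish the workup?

Hold the word "isolated" and list complex IV as undetermined for now. With a mitoribosomal defect, fibroblasts can retain a normal amount of MT-CO2 while other complex IV subunits and enzyme activity fall. Your cocktail would then miss half of a combined deficiency. The first two steps matter most.

1. Blot nuclear-encoded COX4 in independent lysates. It runs at about 17 kDa, close to NDUFB8, so use a second membrane or a different host species and fluorescence channel. Normalize to total protein, and never use COX4 as the loading control.

2. Have respiratory chain enzyme activities measured, including complex IV.

3. If the core can do it, obtain whole-cell proteomics on her cells and all the controls. Plot log2(patient/control mean) for each subunit, grouped by complex and by large and small mitoribosomal subunit. Shifts of a whole group can expose mild complex III loss that blots miss. Complex II should hold steady, and both ribosomal subunits may drop.

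4. Report complex IV as deficient if its activity is below the laboratory's reference range. Report reduced abundance if COX4, MT-CO2 or the subunit group is reproducibly below the control range. Reserve "unaffected in fibroblasts" for normal activity together with several normal subunits.

5. Transduce patient and control cells with wild-type MRPL3 or a control vector, and calculate patient/control ratios within each vector. Deficits due to MRPL3 should improve only with the cDNA. Include uncoupled respiration, because maximal respiration and spare capacity may recover more clearly than basal respiration.

The preserved band neither weakens the variants nor implies mild disease, and any statement about translation needs pulse labeling. Evidence for this pattern is thin, its frequency is unknown, and COX4 may not always be the more sensitive marker, which is why you need her enzyme results. Tell the team that heart and skeletal muscle could be more affected than these cells.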